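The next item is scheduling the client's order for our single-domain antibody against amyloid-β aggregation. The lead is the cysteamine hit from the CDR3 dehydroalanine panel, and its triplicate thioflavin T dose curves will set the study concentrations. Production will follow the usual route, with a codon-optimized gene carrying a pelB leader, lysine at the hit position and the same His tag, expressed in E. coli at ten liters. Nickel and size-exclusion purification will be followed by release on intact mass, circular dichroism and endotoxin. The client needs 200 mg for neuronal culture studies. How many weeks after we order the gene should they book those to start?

The date depends on whether the protein we're about to make behaves like the one we screened. Adding cysteamine to dehydroalanine gives thialysine, with sulfur where lysine has a methylene group. The gene will encode ordinary lysine, so our dose curves belong to a different molecule. The two are close, and both should be mostly protonated in culture medium, but they differ in geometry and amine basicity. The chemical addition can also produce both D and L residues, whereas E. coli will give us only L.

Lysine may well work. Still, this position was selected because its side chain affects activity, so we can't assume equal potency. None of our release tests would notice a loss, since intact mass confirms identity, circular dichroism checks the overall fold, and endotoxin says nothing about inhibition. We could ship 200 mg that passes everything and have the client dose it too low.

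The production risks look more ordinary. We need 20 mg of purified protein per liter, which is plausible for a periplasmic single-domain antibody, though not guaranteed. Incomplete pelB cleavage would show in the mass, size exclusion should remove aggregates, and the tag is unchanged. Endotoxin matters for neuronal cultures, but we already test for it.

We should allow roughly two weeks for the gene, two for a small expression and purification, and one for an activity comparison. The ten-liter run and purification would take about two more, release one, and shipping and slippage another two.

Let's tell them ten weeks after the gene order, with the booking confirmed at week five. By then we'll have run thioflavin T dose curves on a small batch of the lysine protein beside the cysteamine hit and the parent antibody, using the same amyloid-β preparation. If the improvement holds, we scale up and set concentrations from the lysine curves. If it doesn't, we postpone before they commit any neurons.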